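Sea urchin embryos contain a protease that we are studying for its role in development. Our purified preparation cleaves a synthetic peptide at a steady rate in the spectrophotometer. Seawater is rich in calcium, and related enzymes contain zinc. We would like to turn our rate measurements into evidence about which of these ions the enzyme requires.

After chelation, molecules are untouched (U), reloadable (E) or lastingly inactive (D). Baseline reflects U, and supplemented activity reflects U + E. Substantial U, possible even overnight, permits only few-fold rescue, while D hides metal dependence.

The chelator can decide the split. For collagenase T's peptidase domain, EDTA yields E, rescued by zinc plus calcium, whereas phenanthroline yields D, unresponsive even to both.

Evidence across laboratories is inconsistent, and many proteases tolerate phenanthroline. Hence, pilot both chelators, desalt, and add neither metal, each alone, or both. Select the chelator maximizing restored rate divided by supplemented mock rate.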